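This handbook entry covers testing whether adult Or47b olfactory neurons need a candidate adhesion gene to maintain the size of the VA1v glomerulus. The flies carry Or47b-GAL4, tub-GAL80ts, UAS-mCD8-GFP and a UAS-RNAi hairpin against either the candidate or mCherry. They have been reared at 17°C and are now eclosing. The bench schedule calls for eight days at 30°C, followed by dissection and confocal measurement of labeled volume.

A hasty switch to cooler, shorter induction could weaken knockdown and make the gene seem dispensable. Aging flies first and inducing briefly at 27.5°C is a precaution for tetanus toxin, which can injure axons, especially in young adults at high expression. These flies express a hairpin and no toxin, so proceed as scheduled.

1. Hold both genotypes at 30°C for eight days, so that GAL80ts is inactivated and existing protein can decline.
2. Verify knockdown, because hairpins vary in strength.
3. Compare raw volumes blind against the mCherry controls, which share the heat exposure.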